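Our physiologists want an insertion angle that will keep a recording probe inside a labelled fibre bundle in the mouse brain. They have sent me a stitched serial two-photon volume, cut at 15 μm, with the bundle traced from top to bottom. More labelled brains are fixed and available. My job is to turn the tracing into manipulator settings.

Those settings will inherit any false tilt in the volume. Even smooth stacks can drift sideways, by a few hundred microns on one instrument, and tissue alone can't tell me whether ours did. I'll image another brain embedded among 90 μm fluorescent agarose beads. Each sphere keeps one lateral centre across several cuts, so I can match centres between planes and solve for all plane offsets together by uncertainty-weighted least squares, fixing one at zero. I'll subtract those offsets, check that held-out beads don't lean, and only then calculate the probe angle.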